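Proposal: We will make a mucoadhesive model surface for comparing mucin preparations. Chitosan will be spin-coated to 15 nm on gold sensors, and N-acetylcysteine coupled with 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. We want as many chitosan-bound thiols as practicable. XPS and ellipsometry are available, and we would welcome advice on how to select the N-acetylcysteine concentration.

Review: The quantity you want is one share of what the handiest measurement reports. Whenever other sources feed a signal, assigning it all to the intended one inflates the estimate. Cell physiologists meet this when they read acid output as maximum glycolysis: drug-treated cells register some even without sugar, probably through measurement error or another acid source.

Here the tempting total is XPS sulfur, and the other contributor is thiol on the gold. Your film is very thin and merely adsorbed, and excess thiol appears to displace it by binding the metal. A jump in sulfur may therefore mean coating loss, and you could end up comparing mucins on partly stripped sensors.

Please specify that film integrity will decide the concentration. Test 0.4–20 mg/mL alongside buffer-only and EDC/NHS-only controls, confirming pH 6.5 after all additions. Reject any condition that leaves films thinner than the buffer-only control with a rising gold signal, and any showing gold thiolate near 162 eV. Thinning and rising gold come first, so a missing thiolate peak is insufficient. For the surviving films, multiply total sulfur by the area fraction at 164 eV, and adopt the lowest concentration at which that value levels off. About 4 mg/mL is a reasonable first guess.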